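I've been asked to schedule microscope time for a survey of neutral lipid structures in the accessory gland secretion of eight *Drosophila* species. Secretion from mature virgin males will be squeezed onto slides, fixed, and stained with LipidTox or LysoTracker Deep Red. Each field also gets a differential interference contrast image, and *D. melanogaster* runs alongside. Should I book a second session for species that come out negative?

Reading darkness as absence across species makes me pause. Wherever a probe must cross a covering, the tightest samples can look empty. Fungal walls merely soaked in a signal-boosting radical can gain no magnetic resonance signal, probably because it can't get among the packed polymers. Whole glands can likewise shut dye out, so their negatives stay unknown until punctured and restained.

But that needs a wall between dye and secretion, and mine will be lying bare on glass. There is nothing left to puncture.

I'll book one session. Where the secretion is negative with both dyes and shows nothing like the control's structures in transmitted light, I'll record no detectable neutral lipid structures.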